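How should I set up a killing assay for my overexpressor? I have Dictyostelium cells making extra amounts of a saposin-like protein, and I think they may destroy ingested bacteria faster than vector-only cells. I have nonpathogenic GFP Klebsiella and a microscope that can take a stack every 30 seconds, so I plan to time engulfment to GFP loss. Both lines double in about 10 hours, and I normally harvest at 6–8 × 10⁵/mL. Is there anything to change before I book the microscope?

Yes, let the cultures get denser so that your control kills more slowly. At your usual density it will be done in six to ten frames, which is very hard to beat. At 2–5 × 10⁶/mL, you can expect a half-life of roughly 17 minutes without an obvious loss of uptake.

That effect has only been described for one strain pairing, so try your vector cells at 0.7, 2, 3.5 and 5 × 10⁶/mL first. Lock in the lowest density where they move and eat normally and half the bacteria are still green after 15–20 minutes.

Then seed both lines at your target divided by 2^(hours of growth / 10). For 3.5 × 10⁶/mL after 20 hours, that is 8.75 × 10⁵/mL. Count again at harvest, because a control that overshoots can give you a false positive.

Run the lines side by side on about eight days, scoring some 30 bacteria each per day. Your daily replicate is 100 × vector AUC / overexpressor AUC, using areas under Kaplan–Meier curves from 0 to 75 minutes after engulfment. Above 100 means faster, although only dense cultures will have been tested.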